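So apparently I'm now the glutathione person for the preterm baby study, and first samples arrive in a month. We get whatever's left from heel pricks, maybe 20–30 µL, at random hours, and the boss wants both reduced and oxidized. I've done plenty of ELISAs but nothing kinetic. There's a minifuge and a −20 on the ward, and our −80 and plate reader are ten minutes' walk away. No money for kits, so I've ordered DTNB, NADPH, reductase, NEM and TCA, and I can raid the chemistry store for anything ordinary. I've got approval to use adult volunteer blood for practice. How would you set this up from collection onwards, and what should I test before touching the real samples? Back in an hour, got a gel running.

Use the recycling assay for total glutathione and GSSG, with NEM added at the bedside to prevent oxidation. GSH is total minus twice GSSG.

1. Supply prefilled tubes. Immediately mix 15 µL blood with 45 µL of 20 mM NEM in saline/EDTA, wait one minute, then add 15 µL of 25% TCA. For total, put 5 µL into 95 µL of 5% TCA.
2. Spin, freeze supernatants at −20, and transfer to −80 daily.
3. Remove NEM with four five-volume 1-octanol washes, discarding the upper layer, then neutralize. Octanol barely dissolves in water and spares the reductase, whereas dichloromethane, chloroform and ethyl acetate can cost half your signal or more. Alternatively, use five ether washes, then evaporate the ether in a hood. Dilute totals another 20-fold.
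4. Read 412 nm slopes for five minutes with 0.2 mM each of DTNB and NADPH and 0.3 U/mL reductase, pH 7.5, against identically processed standards.
5. With adult blood, test GSSG spike recovery, detection limit, precision, bedside delays and a weekend at −20. Compare processed and plain standards to check for inhibition.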